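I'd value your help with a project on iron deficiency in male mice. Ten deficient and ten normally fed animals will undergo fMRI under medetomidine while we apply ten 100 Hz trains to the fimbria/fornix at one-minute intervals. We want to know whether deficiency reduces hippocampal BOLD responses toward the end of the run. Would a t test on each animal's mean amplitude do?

Look at the individual curves before testing. In medetomidine-sedated male rats, this stimulation yields either a quickly recovering or a sustained first hippocampal response, and sustained sessions respond more strongly to late trains too. The split isn't established in mice, but if yours share it, having fewer sustained sessions among the deficient animals could look like an impairment.

Have someone code the files. Extract the dorsal hippocampus on the electrode side, divide each trace by its opening baseline, and plot them together. Record whether each has recovered before train two.

For amplitude, use 100 × (signal / baseline − 1), taking the 12 seconds before each train as baseline, and average trains five through ten per mouse.

If there is just one pattern, run your test on everyone. If there are two, give their counts by diet and compare their amplitudes in normally fed mice. Close agreement lets you pool. With a difference, or too few mice to tell, try comparing diets within one class. This sacrifices animals and can be biased if diet shifts the pattern, so report your pooled test as well.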